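Flow cytometry with antibody 7-239 is supposed to measure how much Siglec-1 a cell carries. However, this receptor clings to the cell's own sialic acid sugars, which keep some of it from being stained. Clipping off the sugars brightens the signal and mimics increased expression.

Likewise, tissue staining should identify neurons containing nitric oxide synthase. Standard fixation leaves many unrecognized, probably by blocking antibody access, whereas gentler fixation reveals more. Both readouts mix up quantity with exposure.

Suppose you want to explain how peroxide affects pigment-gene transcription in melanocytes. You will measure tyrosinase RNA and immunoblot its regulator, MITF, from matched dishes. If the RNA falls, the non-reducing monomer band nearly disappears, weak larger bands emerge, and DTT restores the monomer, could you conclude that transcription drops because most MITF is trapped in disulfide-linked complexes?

Notice that "most" comes from a loss of binding after chemical treatment. Wherever treatment can obstruct recognition, molecules may leave the tally without leaving their place.

| Part | Cytometry | Tissue | Your blot |
|---|---|---|---|
| Target | Siglec-1 | The synthase | MITF monomer |
| Cover | Sugars | Probably fixation | Probably an unidentified modification |
| False reading | Less receptor | Fewer positive cells | Nearly all MITF complexed |

You could therefore build a trapping model around a minor species. The match has one limit: uncovering MITF with DTT also releases it from complexes, so treating the lysate cannot distinguish the two.

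The point to learn is that most MITF can stay at monomer size and escape detection until reduced. To find its distribution, block thiols before lysis and run a diagonal gel. Separate without reductant, treat the excised lane with 500 mM DTT at 65 °C for 15 minutes, then run it into a second gel and blot. Call the monomer spot on the diagonal D, and the summed spots level with it from larger species C. Estimate C/(C + D) from unsaturated signals before assigning any proportion to complexes or using them to explain the RNA.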